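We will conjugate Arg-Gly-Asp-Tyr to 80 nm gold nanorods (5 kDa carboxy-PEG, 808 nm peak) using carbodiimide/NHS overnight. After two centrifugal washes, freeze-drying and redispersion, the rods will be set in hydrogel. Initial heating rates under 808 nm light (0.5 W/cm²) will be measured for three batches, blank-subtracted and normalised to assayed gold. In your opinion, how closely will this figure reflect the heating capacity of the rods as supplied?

Let's start with what sets the initial heating rate, which is the light absorbed at 808 nm. Because we normalise to assayed gold, rods lost in the washes drop out, and we only need to ask whether absorption per rod changes.

Could the peptide move the resonance? We are adding four residues at the outer end of a 5 kDa PEG layer, several nanometres from the metal. We would expect a shift of a few nanometres, with little more from a watery gel. The band is roughly 100 nm wide, so it would take a shift of a few tens of nanometres to lose much heating.

Could the rods clump during coupling or freeze-drying? Strong plasmon coupling needs the gold surfaces to come close together. Drying is the harshest step, but grafted PEG of this length keeps the cores apart and generally allows redispersion, even when coupling changes the surface charge. A substantial fraction would have to remain tightly aggregated to change our answer, which is unlikely with well-coated rods and would show as a broadened spectrum.

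So we should expect the figure to reflect the supplied rods closely, within roughly 10 to 20% per unit gold at the same optical density and geometry. Comparing spectra before conjugation and after redispersion is enough to confirm it.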